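Mouse TMC1, a membrane protein, has seven lysines outside the cell. You would think that ample for a reagent that attaches biotin to surface lysines. Yet even when the protein reaches the surface it labels poorly, probably because six lie against the membrane and the seventh is held in a salt bridge.

Now take the immune receptor Siglec-1. It grips sugars on its own cell, and that hides it from one high-affinity antibody. Clip off the sugars and staining climbs, as though the cell had made more receptor. In both cases, we ask how much is there and are told how much is within reach.

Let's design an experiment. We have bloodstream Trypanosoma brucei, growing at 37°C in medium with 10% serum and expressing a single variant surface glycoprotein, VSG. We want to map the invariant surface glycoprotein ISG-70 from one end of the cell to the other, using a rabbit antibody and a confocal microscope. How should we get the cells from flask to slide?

Think about the target's neighbours. Anything packed around a binding site can turn a probe away, and the signal then understates the amount. TMC1 has its membrane, Siglec-1 its sugars, and ISG-70 a dense coat of VSG. If our preparation closes that coat, we will map nothing and may decide that the protein isn't expressed.

What closes it? Analogy won't tell you, so you need to know this. Formaldehyde at 37°C leaves ISG-70 undetectable, probably because mobile VSG molecules become cross-linked above it. Unlike those sugars, this cover is of our own making, and Triton won't clear it, so we prevent it.

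Dilute the culture with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose. Spin at 4°C, wash out the serum and resuspend, keeping everything cold. Only then add an equal volume of cold 6% paraformaldehyde, for ten minutes at 0°C.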